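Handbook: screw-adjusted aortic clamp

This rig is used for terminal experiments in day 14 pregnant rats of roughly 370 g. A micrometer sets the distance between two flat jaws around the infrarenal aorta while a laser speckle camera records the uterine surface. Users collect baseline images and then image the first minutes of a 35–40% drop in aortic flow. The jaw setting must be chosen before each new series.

1. Begin near 0.43 mm. Copying the conventional 0.20–0.23 mm clip gap nearly blocks the vessel, costing roughly 85% of flow despite the commonly quoted 40%.
2. Mount a transit-time probe downstream, because clip sizes are approximate and may transfer imperfectly to these jaws.
3. Record ten minutes unclamped and five clamped, keeping anesthesia stable so that the change reflects the jaws.
4. Compute 100 × (1 − clamped flow / baseline flow), and turn the screw until it gives 35–40%. Turn sparingly, because slight movements can shift flow substantially.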